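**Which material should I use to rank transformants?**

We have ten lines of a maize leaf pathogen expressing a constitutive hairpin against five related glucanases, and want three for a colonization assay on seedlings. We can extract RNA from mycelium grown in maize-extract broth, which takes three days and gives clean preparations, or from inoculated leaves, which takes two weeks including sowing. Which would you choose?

**Best answer**

Ask whether your evidence of complete coverage applies where you will use it. Tools often miss a particular subset, whose contribution is then credited to something else. Neuroanatomists meet this when small tracer injections skip the earliest-born cortical neurons, which are consequently filed under the wrong class.

Your missed subset would be glucanases that stay active during infection. You would attribute the remaining colonization to other genes and undervalue this family.

Use the leaves. Targets silenced in broth, even with host extract added, can escape in the plant or exceed wild-type levels. First follow wild type to find early and established stages covering each gene's induction. Sample all candidates and controls then, with at least three biological replicates. Normalize each target to fungus-specific references, compare with wild type from the same stage, and rank without averaging across genes. If every line lets the same gene through, redesign the hairpin or narrow your claim.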